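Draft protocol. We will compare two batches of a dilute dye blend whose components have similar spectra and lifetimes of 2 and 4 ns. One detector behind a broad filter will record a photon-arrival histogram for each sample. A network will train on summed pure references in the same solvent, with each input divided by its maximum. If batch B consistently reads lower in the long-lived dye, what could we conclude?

Comments. Learning from constructed examples can hide a bias, because tests constructed likewise share it. With wavelength-resolved data, a single scale factor leaves small spectral differences that a network probably learns and real mixtures may not match.

That route requires a wavelength axis, and your detector supplies none. Each input is one decay, already scaled to its own height, so the network has only its time course to read. A difference exceeding replicate scatter would support a smaller share of the long-lived dye in B. Proceed as drafted.

1. Subtract background and sum the concentration-corrected references.
2. Divide each input by its maximum and train the network.
3. Measure replicates of both batches and report their difference with a confidence interval.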